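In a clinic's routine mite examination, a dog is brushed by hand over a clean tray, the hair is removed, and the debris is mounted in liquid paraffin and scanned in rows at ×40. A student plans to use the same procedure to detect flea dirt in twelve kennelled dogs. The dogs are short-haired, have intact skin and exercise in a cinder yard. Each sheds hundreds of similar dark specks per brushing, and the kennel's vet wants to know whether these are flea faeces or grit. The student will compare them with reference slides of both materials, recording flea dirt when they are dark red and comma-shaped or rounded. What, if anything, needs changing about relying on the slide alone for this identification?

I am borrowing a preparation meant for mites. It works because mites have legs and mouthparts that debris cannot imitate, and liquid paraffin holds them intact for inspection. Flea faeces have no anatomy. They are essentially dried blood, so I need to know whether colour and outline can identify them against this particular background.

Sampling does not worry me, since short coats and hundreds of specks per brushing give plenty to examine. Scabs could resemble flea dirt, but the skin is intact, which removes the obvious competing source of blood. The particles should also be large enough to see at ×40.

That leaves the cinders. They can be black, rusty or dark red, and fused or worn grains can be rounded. For that to mislead the student, though, the grit would have to imitate flea dirt across most of the slide. The specks number in the hundreds and resemble one another, so the identification rests on a whole population. Crushed cinder is largely irregular, rough and opaque or glassy. Dried blood shows a deep red where light passes through it, in smooth pellets and commas. An odd grain might be hard to place, but I would not expect hundreds of mineral grains to reproduce that combination.

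The reference slides make this a direct comparison between the two candidates, under the same illumination and in the same mountant. Broken or very thick faecal pellets would cost little, because many recognisable ones would remain. I would be more cautious if the job were to exclude the faintest trace of fleas, where a single fragment could be overlooked. Here the vet is asking about abundant material that is already in plain view.

So the borrowed preparation suits this question, and I would change nothing. The student can brush each dog, mount the debris in liquid paraffin, scan at ×40 and report whether the specks match flea faeces or grit, without needing a second test.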